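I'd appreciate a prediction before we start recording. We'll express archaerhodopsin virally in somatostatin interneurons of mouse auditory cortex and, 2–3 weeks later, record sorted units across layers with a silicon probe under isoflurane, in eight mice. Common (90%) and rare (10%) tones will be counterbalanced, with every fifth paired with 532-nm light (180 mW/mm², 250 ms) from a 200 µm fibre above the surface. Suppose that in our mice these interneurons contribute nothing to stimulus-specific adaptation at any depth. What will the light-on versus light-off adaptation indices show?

Let's write the index as (rare − common)/(rare + common) and ask what could move it when the light comes on.

First we have the light itself. Across a 200 µm fibre, 180 mW/mm² is about 5.7 mW, or 1.4 mJ per pulse. With only every fifth tone lit, we expect roughly a few tenths of a degree of warming near the surface and less below. That might nudge firing, but it reaches both tone types equally, and shifting the index appreciably would take a substantial rate change. Silicon probes can also give photoelectric transients, strongest superficially, but these cluster at the light edges and can usually be separated from sorted spikes. Keeping those edges outside the response window deals with them. Neither effect is likely to produce a convincing depth profile, as an opsin-free mouse could confirm.

Then we have general disinhibition, since silenced interneurons can raise firing without having any role in adaptation. If both responses scale together, the index stays put. If both gain a constant, it falls arithmetically: 10 and 5 spikes give 0.33, whereas 11 and 6 give 0.29. We should therefore subtract spontaneous firing measured in the matching light condition, and check that any remaining shift is more than an equal addition to both responses.

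We should see positive, essentially matching light-on and light-off indices, scattered around the identity line at every depth, even if firing rises. The deep-layer null will be less informative, because much less green light reaches those interneurons.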